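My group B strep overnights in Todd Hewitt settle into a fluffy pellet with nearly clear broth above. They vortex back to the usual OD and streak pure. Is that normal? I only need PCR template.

Yes, that is normal. Group B strep is nonmotile and grows in chains that settle in static broth. With the usual OD and a pure streak, your cultures are fine for PCR.

Vortex, pellet 1 mL, wash once to remove broth inhibitors, and resuspend in 100 µL of water or TE. Heat at 95 to 100°C for 10 minutes, spin for 2 minutes, and use 1 to 2 µL of supernatant per 25 µL reaction. The rest keeps at −20°C.

The cell wall is tough, so if bands are weak and a 1:10 template dilution does not help, bead beat the cells or treat them with mutanolysin for 30 minutes at 37°C before heating.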